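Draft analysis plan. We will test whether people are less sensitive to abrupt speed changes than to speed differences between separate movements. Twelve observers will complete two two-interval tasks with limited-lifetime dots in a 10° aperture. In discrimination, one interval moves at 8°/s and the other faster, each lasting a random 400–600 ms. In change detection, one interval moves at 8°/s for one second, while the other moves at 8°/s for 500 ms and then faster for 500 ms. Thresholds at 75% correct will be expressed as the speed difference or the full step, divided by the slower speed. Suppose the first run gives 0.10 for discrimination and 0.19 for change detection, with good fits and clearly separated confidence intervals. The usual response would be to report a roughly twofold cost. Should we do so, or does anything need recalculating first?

The ratio is 1.9, close enough to two that I want to be sure the definitions haven't produced it. A threshold of 0.10 means 8 against 8.8°/s, and 0.19 means a step from 8 to 9.52°/s. Both are full differences over the slower speed, at 75% correct in a two-interval task, so the units and criterion match.

Does the change task offer less information? If I estimate each half with independent noise, subtract within intervals and then compare intervals, I use four noisy samples instead of two. That raises threshold by about 1.41 and would leave a cost of only 1.34. But the design doesn't force that strategy. The starting speed is always 8°/s and the step always comes at 500 ms, so an observer could ignore both first halves and compare 500 ms at 8°/s with 500 ms at the faster speed. That is essentially the discrimination task. An ideal observer would do about equally well in both, and dividing by 1.41 would remove part of the inefficiency I want to measure.

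What if observers average over the whole second? The changing interval's mean is then 9.5% higher at threshold, strikingly close to 10%. That could explain the result, provided the longer average is hardly more precise. But it would be an account of why people fail to use the available step, and it gives me no reason to halve the physical difference. These thresholds alone don't establish that mechanism.

The random durations average 500 ms, and even if noise falls with the square root of time, they shift precision by only about 10% either way, largely cancelling. Distance cues are weakened by that jitter and by the limited dot lifetimes. Any transient at the step should help change detection, so it is an unlikely source of the deficit.

Nothing needs recalculating, and I'm confident of that. I'll report that thresholds for abrupt speed increases were roughly twice those for separate movements under these conditions, 0.19 against 0.10.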